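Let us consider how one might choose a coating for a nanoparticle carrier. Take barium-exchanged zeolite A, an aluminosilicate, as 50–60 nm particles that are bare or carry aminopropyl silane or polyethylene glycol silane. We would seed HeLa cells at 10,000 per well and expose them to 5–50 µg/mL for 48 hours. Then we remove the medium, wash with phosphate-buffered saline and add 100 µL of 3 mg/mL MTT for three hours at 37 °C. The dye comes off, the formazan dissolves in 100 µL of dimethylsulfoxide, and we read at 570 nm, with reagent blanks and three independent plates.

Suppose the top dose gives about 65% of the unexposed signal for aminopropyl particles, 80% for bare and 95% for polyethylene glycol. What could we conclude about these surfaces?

Your treated wells differ from the controls in containing particles that may survive the wash, and reagent blanks will not correct for those. Assuming 100 µL of exposure medium, though, the top dose is only 5 µg per well. Zeolite A does not absorb at 570 nm and scatters little in dimethylsulfoxide, whose refractive index is similar. Its pores are too small for MTT or formazan, and its outer surface could bind only a small share of the tens of micrograms of formazan likely to form. Direct interference is therefore unlikely to remove a third of the signal.

The particles also bring barium, which can exchange with cations in the medium. As a rough estimate, complete release would give about 0.1 mM, with sulfate in the medium precipitating much of it. Any accompanying calcium uptake would be small relative to the supply in ordinary HeLa medium. All three preparations share this core, so barium is a poor independent explanation for the ranking, and a coating that limits its release or delivery is providing a real benefit.

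Finally, equal mass concentrations need not deliver equal doses to the cells. Aminopropyl particles are likely to adhere and enter more readily, while polyethylene glycol reduces aggregation and uptake. That could explain much of the difference, but it is itself a consequence of the surfaces you are comparing. It limits only a claim about toxicity per internalised particle.

You could reasonably conclude that, at 50 µg/mL for 48 hours, the polyethylene glycol particles are best tolerated by HeLa cells, bare particles are intermediate, and aminopropyl particles are least tolerated. The 95% indicates little or no effect, while the 65% indicates about a third less MTT reduction, through fewer cells or lower metabolic activity. I would take polyethylene glycol forward and next check that it delivers enough cargo.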